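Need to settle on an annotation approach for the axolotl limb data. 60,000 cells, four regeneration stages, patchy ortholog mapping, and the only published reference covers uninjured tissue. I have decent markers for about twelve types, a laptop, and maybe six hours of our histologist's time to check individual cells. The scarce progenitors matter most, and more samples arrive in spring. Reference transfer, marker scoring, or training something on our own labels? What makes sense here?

I would train on your own labels, using marker scores to get started. An uninjured reference will tend to force blastema cells into mature types, and your own classifier can use axolotl gene IDs without orthologs and be reused in spring.

Remove doublets, compute 30 to 50 PCs, overcluster, and score your twelve types with UCell. Subcluster the connective tissue, where progenitors are likely to hide. Go gently on batch correction, because removing stage differences can erase regeneration states.

At roughly a minute per cell, your histologist can check about 350, though time the first 20. Spend 120 on a starting set covering every cluster and stage, with extra candidate progenitors. Fit a class-weighted random forest or logistic regression, then spend 130 in rounds of about 20 on the most uncertain cells and possible progenitors. Reject suspicious cells individually, since backing off to a moderately uncertain band skips the hardest cases and can do worse than random picking. Reserve 100 for testing, also enriched for progenitors. Prepare marker panels showing each cell alongside its neighbors, and allow an "unsure" answer.

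If progenitors form clean clusters, simply labeling those clusters is quicker. If they form a continuum that the histologist cannot call consistently, report lineage plus a progenitor score. Use reference transfer as a cross-check on stable immune, endothelial and blood types.

Save the gene list, scaling and PCA loadings so that you can project the spring samples into the same space, and leave low-confidence cells unassigned.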